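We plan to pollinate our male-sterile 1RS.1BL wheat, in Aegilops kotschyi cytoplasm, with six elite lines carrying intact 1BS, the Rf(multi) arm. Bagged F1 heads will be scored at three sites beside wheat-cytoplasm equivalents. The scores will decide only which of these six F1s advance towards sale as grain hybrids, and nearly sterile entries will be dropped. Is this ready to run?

Best answer. Rejecting something after a single cross is risky when the verdict is meant to hold beyond that cross, because a gene that seems inactive in one hybrid may work elsewhere. Rf(multi) can do this. For reasons nobody has established, an almost sterile F1 may give normally restored backcross plants, so it is poor evidence against the pollen parent's allele.

That mistake needs an inference from the hybrid to the allele, and you aren't making one. The F1s you will score are the very genotypes that farmers would sow. If one can't set grain, recovery in its descendants would do nothing for that crop.

Go ahead as planned. Bag before anthesis, count seeds per spikelet, compare each entry with its wheat-cytoplasm equivalent at each site, and drop the nearly sterile combinations.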